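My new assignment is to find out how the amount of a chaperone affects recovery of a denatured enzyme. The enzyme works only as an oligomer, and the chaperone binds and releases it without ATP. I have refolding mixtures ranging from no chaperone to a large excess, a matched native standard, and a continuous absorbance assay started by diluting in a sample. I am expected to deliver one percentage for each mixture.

A subunit can have all but finished folding on a chaperone and still show no activity. It has to assemble first, and chaperone carried into my assay will compete with that step. If I took starting velocities, I would be scoring this wait as failed folding, with the heaviest penalty on the mixtures richest in chaperone.

Recording time is therefore my main decision. The delay may run ten minutes or longer, so I will watch the largest excess for 30–60 minutes, extending that until the rate levels off. Every assay gets equal enzyme, equal dilution and enough substrate to last. For each curve I will find its own steepest sustained linear region and subtract the blank slope. My percentage is 100 times that value over the native standard's, treated identically. Where substrate gives out first, I can claim only a minimum.

The evidence for this picture comes from GAPDH and trigger factor, so I should test my own pair. I expect a shorter delay when I raise enzyme and chaperone together, and activation far faster than refolding from denaturant.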